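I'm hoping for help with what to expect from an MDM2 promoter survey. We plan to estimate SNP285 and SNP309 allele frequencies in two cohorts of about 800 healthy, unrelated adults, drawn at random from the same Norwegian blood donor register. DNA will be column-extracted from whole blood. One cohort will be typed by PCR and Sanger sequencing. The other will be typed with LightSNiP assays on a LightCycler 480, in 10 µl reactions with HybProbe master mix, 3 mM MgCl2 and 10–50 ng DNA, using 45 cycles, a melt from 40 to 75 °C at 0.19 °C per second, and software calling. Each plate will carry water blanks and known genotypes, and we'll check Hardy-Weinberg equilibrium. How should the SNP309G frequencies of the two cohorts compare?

The two SNP309G frequencies should agree within sampling error. Expect roughly 35% in each cohort, typically differing by one or two percentage points.

Both cohorts are random samples from the same register, so they estimate the same underlying frequency. Each contributes about 1,600 alleles, giving a standard error of about 1.2 percentage points per cohort and 1.7 for the difference. About 95% of the time, the gap should be no more than roughly 3.3 points.

Using two typing methods could matter if one systematically miscalled a genotype, but shifting the frequency by even two points would take about 32 heterozygotes all misread in the same direction. Sanger sequencing and probe melting both call this SNP reliably, your reaction conditions are routine, and errors on that scale should show up in the known genotypes on each plate. The blanks and Hardy-Weinberg check give further protection.

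In each cohort, you should see approximately 42% TT, 46% TG and 12% GG, and it would be reasonable to pool them for a single estimate.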